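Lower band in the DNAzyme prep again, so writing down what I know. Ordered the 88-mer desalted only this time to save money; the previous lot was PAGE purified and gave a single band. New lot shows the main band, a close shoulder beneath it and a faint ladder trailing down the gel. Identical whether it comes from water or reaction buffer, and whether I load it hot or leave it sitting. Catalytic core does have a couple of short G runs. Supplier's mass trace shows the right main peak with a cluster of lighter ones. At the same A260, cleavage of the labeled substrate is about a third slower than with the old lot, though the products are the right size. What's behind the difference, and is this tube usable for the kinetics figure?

This looks like ordinary synthesis impurities that PAGE purification removed last time, and I shouldn't use the tube as it is for the kinetics figure. The shoulder is probably n-1 and other short deletions, and the ladder is earlier truncations. Desalting leaves both behind, and even at 99 to 99.5% coupling efficiency an 88-mer is only about 40 to 65% full length.

The lighter peaks on the mass trace support that. The G runs are unlikely to matter, since a fold should respond to buffer or heating and wouldn't change the mass. The slower cleavage fits too: A260 counts every fragment, so I'm adding less active enzyme than I think, and some truncations may bind substrate without cutting it. Correctly sized products suggest that the full-length material works normally.

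I'll purify it on an 8% denaturing gel, loading a few nanomoles across a wide well and running until the shoulder separates. I'll locate the band by brief UV shadowing of an edge strip, cut the upper part of the main band, and elute overnight in 0.3 M sodium acetate with 1 mM EDTA. After ethanol precipitation, I'll remeasure A260 and check purity on a gel. I could easily lose half or more, so I need to start with enough and accept that a little n-1 may remain.

Then I'll compare it with any remaining old lot on the same day, under single-turnover conditions at two saturating enzyme concentrations, fitting both rate and endpoint. If they agree within replicate scatter, the purified material can go in the figure. If it is still slow, or recovery is poor, I'll reorder it PAGE purified, which may be cheaper than my time anyway.

Scaling up the concentration by a third wouldn't correct for competing fragments. The crude stock is still fine for pilot experiments, so I'll label it accordingly and keep each set of kinetic measurements within one purified lot.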